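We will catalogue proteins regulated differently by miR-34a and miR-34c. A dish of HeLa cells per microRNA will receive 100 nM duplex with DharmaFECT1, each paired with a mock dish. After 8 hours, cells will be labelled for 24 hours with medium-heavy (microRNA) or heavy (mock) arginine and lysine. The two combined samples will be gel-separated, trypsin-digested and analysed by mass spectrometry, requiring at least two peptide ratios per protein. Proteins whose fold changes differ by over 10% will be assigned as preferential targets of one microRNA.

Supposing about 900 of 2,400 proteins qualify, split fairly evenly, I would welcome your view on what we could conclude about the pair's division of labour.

Your comparison rests on how far two measurements would differ if the microRNAs behaved identically. Isotope labelling cancels handling errors within each microRNA and mock mixture, but not differences between dishes, transfections or the two separately analysed samples. With one dish each, those differences are inseparable from microRNA identity.

Very little noise is needed. Your 900 proteins are about 38% of the total. Assuming roughly normal errors, that fraction would cross a 10% cutoff if each fold change had a standard deviation of only about 8%. That is ordinary for ratios based on as few as two peptides, and it would also produce an even split. Moreover, these microRNAs share a seed sequence, so their direct targets should overlap heavily, and many detected proteins will be targets of neither.

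You therefore could not conclude that there is any division of labour. The list would probably be mostly noise, with any real preferences hidden within it. I would run at least three independent transfections per microRNA with label swaps, and apply your rule to miR-34a versus miR-34a to see how many proteins qualify by chance. Then select differences against that measured variance with false discovery control, and confirm the strongest with 3′ UTR reporters before calling them preferential targets.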